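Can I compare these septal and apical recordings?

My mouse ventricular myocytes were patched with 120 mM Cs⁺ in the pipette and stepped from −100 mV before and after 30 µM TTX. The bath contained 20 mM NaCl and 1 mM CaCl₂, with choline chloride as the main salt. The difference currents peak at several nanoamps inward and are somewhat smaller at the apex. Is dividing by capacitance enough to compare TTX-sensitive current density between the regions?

Yes, provided your voltage control is good. Internal Cs⁺ becomes a problem when you measure the tiny Ca²⁺ current through Na⁺ channels in a Na⁺-free bath. There, Cs⁺ efflux survives TTX subtraction and can hide the influx, so an impermeant internal cation such as N-methyl-D-glucamine is needed. Your bath contains 20 mM Na⁺, however, and you are recording a large Na⁺ current that dwarfs that efflux at its peak. Keep your pipette solution, normalize to capacitance, and compare the current–voltage curves as Na⁺ current densities.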